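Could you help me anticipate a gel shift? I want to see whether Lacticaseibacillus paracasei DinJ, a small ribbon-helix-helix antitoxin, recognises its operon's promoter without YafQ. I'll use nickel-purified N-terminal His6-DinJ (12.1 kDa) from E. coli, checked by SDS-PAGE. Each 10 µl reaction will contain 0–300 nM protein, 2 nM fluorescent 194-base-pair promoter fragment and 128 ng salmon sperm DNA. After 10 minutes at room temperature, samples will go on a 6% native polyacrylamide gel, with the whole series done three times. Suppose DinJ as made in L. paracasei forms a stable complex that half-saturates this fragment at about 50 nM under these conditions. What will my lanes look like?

Let's follow a DinJ molecule. It is made in E. coli with extra residues at its N-terminus, folds and pairs with another DinJ. The dimer's two N-terminal strands form the small sheet that reads the DNA major groove, so we should ask whether the tag gets in the way. To give us blank lanes, it would have to weaken binding by well over tenfold, pushing half-saturation far beyond 300 nM. But the recognition strand does not need a free amino terminus, and a flexible extension can usually trail away from the DNA. Ribbon-helix-helix proteins commonly tolerate such tags, so a modest affinity change is much likelier than lost binding.

Next our molecule sits through purification and storage without YafQ. Its toxin-binding tail may be disordered and vulnerable to proteases, but its DNA-binding domain folds separately, and SDS-PAGE should expose substantial clipping. We have no particular reason to expect most of the preparation to be inactive.

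In the reaction, it samples salmon sperm DNA and finds the promoter. That competition is already included in our 50 nM figure, and ten minutes should be enough at these concentrations. On loading, the complex leaves its free protein behind and could dissociate, but we have assumed it is stable, and the gel favours rebinding. We might see a little smearing, with most of the shift preserved.

So we expect one fast band at zero protein, progressively replaced by a slower DinJ–DNA band. With probe at only 2 nM, simple binding gives rough shifted fractions of 17% at 10 nM, 50% at 50 nM, 67% at 100 nM and 86% at 300 nM. Cooperativity would sharpen that transition, and additional bound dimers could produce a higher band at the top concentrations. Your lanes should show a clear, dose-dependent shift without YafQ.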